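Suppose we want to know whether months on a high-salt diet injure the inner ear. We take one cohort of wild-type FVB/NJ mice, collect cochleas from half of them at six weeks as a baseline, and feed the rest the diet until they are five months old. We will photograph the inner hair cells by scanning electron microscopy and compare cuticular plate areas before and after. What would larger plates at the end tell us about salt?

They would tell us very little. In one FVB/NJ colony, untreated wild types have enlarged, knobbed plates by four months, although they seem to hear well. Surface area at that age cannot even separate them from the swollen plates of diap3-overexpressing mice. Our design could blame salt for something that was coming anyway.

So add five-month-old mice on normal chow, with at least three cochleas per group, matching colony, processing, position and viewing angle. Score blind, keeping one tally for plates and another for stereocilia bundles. If many older controls are flagged while few youngsters are, you need evidence beyond size. Examine plate interiors in both older groups by transmission electron microscopy, looking for displacement or breaks. Wild-type interiors stay uniform at six months, though sectioning has not been shown to separate older groups of equal age.

Why do the plates change? That is unsettled. It might be ordinary aging, or a mild disorder tied to the strain or its housing. Matched controls expose the overlap in either case, so we add the chow group before we start.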